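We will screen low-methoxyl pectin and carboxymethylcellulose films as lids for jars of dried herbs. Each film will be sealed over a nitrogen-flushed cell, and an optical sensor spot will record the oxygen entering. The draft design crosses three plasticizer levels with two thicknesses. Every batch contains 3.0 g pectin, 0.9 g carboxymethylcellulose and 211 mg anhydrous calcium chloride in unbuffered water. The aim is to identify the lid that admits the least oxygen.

Calcium salt will be added as a factor, because the draft gives every lid the same likely handicap. Chloride lowers the casting pH to about 3.5, pectin's pKa, leaving only half its carboxyl groups ionized. Weakly basic propionate raises it to about 4.8 and tends to lower oxygen permeance, probably because more carboxylates can form calcium bridges.

**Preparation.** Each chloride batch will be paired with one containing 354 mg anhydrous calcium propionate, holding calcium at 1.9 mmol. We will not raise the dose, which risks cracking. We will record the pH of each cooled mixture and dry all films at 40 °C for 18 hours.

**Outcome.** Permeance is oxygen flow divided by area and oxygen partial pressure difference. We will multiply it by measured thickness, so that a thicker lid cannot pass for a better material.

**Decision.** We will estimate the propionate-to-chloride permeability ratio at each plasticizer level, using independent batches as replicates. Findings differ between laboratories, so propionate will be adopted only if its advantage holds at the herbs' storage humidity.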